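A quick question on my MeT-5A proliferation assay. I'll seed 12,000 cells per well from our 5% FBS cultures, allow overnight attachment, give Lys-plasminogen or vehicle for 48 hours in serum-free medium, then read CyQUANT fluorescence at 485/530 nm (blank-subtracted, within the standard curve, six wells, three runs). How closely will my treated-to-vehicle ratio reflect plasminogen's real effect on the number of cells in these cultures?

CyQUANT reports nucleic acid, predominantly DNA, in the cells retained in each well. Within the standard curve, it is a good proxy for cell number and is largely independent of metabolic changes. Plasminogen should contribute no meaningful fluorescence.

One concern is that serum withdrawal could arrest division and leave little proliferation to modify. Complete arrest is unlikely, since MeT-5A cells carry SV40 large T antigen, which weakens the Rb and p53 checkpoints, and they enter treatment directly from serum-supported growth. They may well slow down, but both arms share that condition. A smaller response would then be the real response of these cultures, accurately reported. Omitting serum also avoids adding bovine plasminogen and plasmin inhibitors.

A concern specific to the treated wells is that plasmin generated by the cells could loosen their attachment, so that living cells are discarded with the medium. Losing an extra tenth would lower the ratio by a tenth. However, these cells attach overnight in serum, lay down their own matrix and, as mesothelial cells, produce PAI-1, which restrains activation. Substantial loss is possible with strong activation, but it is not the likeliest outcome. Inspecting the wells for rounded or floating cells before and after gentle medium removal would reveal it, and any such cells could be counted in the supernatant.

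The treated-to-vehicle ratio should therefore closely reflect plasminogen's real effect on cell number, within ordinary well-to-well scatter of roughly 10%, and the assay can go ahead as planned. A ratio near one would mean little net effect over 48 hours in serum-free medium, while a reproducible shift would mean more or fewer cells, through changes in division, survival or both.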